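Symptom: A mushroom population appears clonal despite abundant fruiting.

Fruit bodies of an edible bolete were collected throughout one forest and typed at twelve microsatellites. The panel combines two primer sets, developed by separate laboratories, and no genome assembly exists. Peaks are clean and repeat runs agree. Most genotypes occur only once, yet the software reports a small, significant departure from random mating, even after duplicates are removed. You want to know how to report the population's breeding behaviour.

The two primer sets were developed separately, with no genome to show where they bind. Both laboratories may have captured the same repeat. Overlapping markers stay together through meiosis but are shuffled apart in the test, which inflates the index of association, r̄d, even after clone correction.

**Check:** Run poppr's `pair.ia` on provisionally clone-corrected data and look for a few pairs far above the rest. Cross-tabulate their alleles. A fixed size offset suggests one repeat amplified by different primers.

**Remedy:** Return to the full data and retain one member of each suspect pair, ranking by dependable scoring, then missing data, then diversity. Call genotypes again, verify that their accumulation curve plateaus, and remove clones. Run `ia` with 999 permutations before and after that removal, relying chiefly on the latter. Repeat using the other member.

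**Interpretation:** If either member alone leaves the test nonsignificant, redundancy is the likely cause. Present this as a sensitivity analysis, since pairwise association cannot prove physical linkage. If significance persists, consider mixed lineages or admixture as well as clonality.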